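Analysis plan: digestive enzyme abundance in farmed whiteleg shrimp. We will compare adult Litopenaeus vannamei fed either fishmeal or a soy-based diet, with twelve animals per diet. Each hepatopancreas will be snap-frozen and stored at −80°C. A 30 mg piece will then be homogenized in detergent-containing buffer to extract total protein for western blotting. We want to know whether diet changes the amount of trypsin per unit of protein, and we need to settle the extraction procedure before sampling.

Single-nucleus measurements depend on each nucleus staying whole until its contents are barcoded, whereas bulk measurements pool everything released from the tissue. That distinction matters in frozen shrimp hepatopancreas. Bench experience is that Tween-20 preparations leave its nuclei too degraded for single-nucleus RNA sequencing, although the detergent itself may not be to blame. For that purpose, the default is to mince the tissue in cold buffer without detergent.

Our measurement uses total protein, so the nuclei are meant to break along with the rest of the cell. Leaving out detergent would preserve structures we have no use for and could leave some protein unextracted.

Each piece will go from dry ice into cold lysis buffer containing protease inhibitors, since this organ is rich in digestive enzymes. We will homogenize thoroughly, clear the lysate at 4°C and measure protein with a detergent-compatible assay. Equal amounts will be loaded, and trypsin signal will be normalized to total lane protein, with the animal as the unit of comparison. We will use the usual detergent lysis for all samples.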